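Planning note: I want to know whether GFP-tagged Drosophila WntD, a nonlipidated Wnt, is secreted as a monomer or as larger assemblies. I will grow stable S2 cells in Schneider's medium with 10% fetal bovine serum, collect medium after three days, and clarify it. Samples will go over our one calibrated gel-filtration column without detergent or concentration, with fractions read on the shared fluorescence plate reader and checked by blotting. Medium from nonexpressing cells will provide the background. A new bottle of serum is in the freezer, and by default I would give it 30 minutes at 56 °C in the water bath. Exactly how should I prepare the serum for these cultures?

We need the size of WntD in the medium to reflect the protein itself, so let's ask how the serum could mislead us. The obvious route is a carrier. Ordinary Wnts associate with serum lipoproteins and afamin, which can make a single Wnt molecule elute like a large assembly, and heating might alter those partners. But that binding depends on the Wnt's lipid, which WntD lacks. We have no particular reason to expect the same behavior here, or to strip lipids from the serum.

Could heating create aggregates that trap our protein? Thirty minutes at 56 °C can aggregate a little serum protein, but albumin and most of the rest stay soluble. WntD itself never sees the heat, and we clarify the medium before loading. We also avoid concentrating it, which removes a more plausible source of artificial assemblies.

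Next we have the readout. The fusion should be roughly 60 to 65 kDa, so a monomer would elute near albumin, whose bound pigments can fluoresce. That could imitate a monomer peak, except that our nonexpressing medium will show the same background and the blot will tell us where the fusion really is. Likewise, if proteases released GFP over three days, we would see a band near 27 kDa and would not mistake it for intact WntD. Neither problem calls for a different serum treatment.

That leaves the cells. Schneider's medium with 10% heat-inactivated serum is the standard condition for S2 cultures, so skipping the heating or going serum-free would change their conditions without solving an identifiable problem.

Serum preparation therefore poses little risk to this measurement, and we can keep the default. We thaw the bottle, mix it gently, give it 30 minutes at 56 °C with occasional swirling, cool it, and use it at 10% for both the expressing and background cultures.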